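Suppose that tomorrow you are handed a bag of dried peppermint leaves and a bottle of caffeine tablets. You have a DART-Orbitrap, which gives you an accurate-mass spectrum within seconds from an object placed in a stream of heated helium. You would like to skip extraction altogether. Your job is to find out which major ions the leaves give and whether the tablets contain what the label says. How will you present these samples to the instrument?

Many of you will reach for tweezers, since a leaf or a tablet looks as though it will stay in one piece. But a bare dried leaf is damaged by that heat and drops particles into the interface. A bare tablet can crack, and what it leaves behind can give a signal about as strong as the tablet did. You could find yourself reporting caffeine in peppermint, and then stopping to clean the instrument.

So enclose each sample in a paper cone. Take a filter-paper disc, 7 cm across and 80 g/m², and fold it in half twice. Push the sample down into the tip, clamp the cone shut, and mount it so that the tip sits right on the gas axis. A holder with a height stop will keep it there. Do this and you prevent the visible contamination and the visible heat damage. The paper probably catches particles and spreads the heat, though gentler gas flow and steadier mounting could also be responsible.

Now for the settings. Leave 3 cm between source and inlet, select positive mode and run helium at 3 litres a minute. For the peppermint, use 10 mg, 350 °C and 50 volts on the grid. The tablet goes in whole, at 300 °C and 350 volts. Each gets thirty seconds.

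You do pay for the protection. The ions are still detectable, but most lose signal-to-noise, some by around two-thirds. Don't chase that signal past 400 °C or a minute of exposure, where you may damage paper and sample alike.

Run an empty cone, your sample and another empty cone, and then examine the sample and the interface. If there is carryover, residue or scorching, clean up and begin by trying less sample or less heat. If all is clean, report the ions you found, and send any expected compound you missed for a more sensitive analysis.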